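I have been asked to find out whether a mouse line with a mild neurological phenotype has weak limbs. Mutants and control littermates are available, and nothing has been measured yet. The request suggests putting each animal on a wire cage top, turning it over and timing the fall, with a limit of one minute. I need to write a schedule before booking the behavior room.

My first question is what a mouse must do to pass. A grid has holds everywhere and never requires movement. A healthy animal may roam for a minute while a weak one stays put, anchored by hooked hind paws and a wrapped tail. I would write down 60 seconds for both. More mice would only make that misleading tie more precise.

So the schedule needs these steps.

1. I will film the first animals on the cage top with paws and tail in view, scoring latency, time moving, hooking and wrapping.
2. If mutants hold on differently, or most mice reach the limit, I will move to a thin rod. If mutants already fall early, the grid may suffice. Without time for a pilot, I will book both tests.
3. I will fix a metal rod, 3 mm across and about 90 cm long, between two posts roughly 60 cm above padding. It must be too narrow to walk on, so that a mouse has to lift its hindquarters and inch along underneath.
4. I will let each mouse grasp it, release the animal and time it for up to 60 seconds, on three trials. I will note hind paw lifting, travel and arrival at a post. Arrival is a success, or my quickest escapers would look weakest.
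5. I will compare genotypes trial by trial, because controls may improve while mutants do not. Welch's test allows for unequal variances. If successes are common, I will treat them as censored.

Before trusting the answer, I want to see most controls managing after practice, and short times corresponding to dangling on video. Beam foot slips would be a useful cross-check, whereas good rotarod scores would not exclude impairment.

The compensation was described qualitatively in one line, so my footage must show whether it applies here. I also cannot attribute rod failure to muscle force alone, since the task takes coordination and trunk control.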